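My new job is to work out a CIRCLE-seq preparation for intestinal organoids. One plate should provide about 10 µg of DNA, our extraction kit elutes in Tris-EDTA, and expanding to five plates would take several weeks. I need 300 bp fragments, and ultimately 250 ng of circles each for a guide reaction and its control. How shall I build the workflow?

One step is specified only by the size of its product. Methods that meet the same visible specification can still differ in how well their products work downstream. My fragments also need two ligatable ends, and sonication, the default, may often fail to leave them, though that mechanism is conjecture. Adopting its nominal 1% recovery would have me growing 50 µg of DNA, perhaps wasting those weeks.

How I fragment could decide how much culture I need. Enzymatic digestion can give around 7% recovery from mouse DNA. That's lightly documented, so I'll test it on organoids before expanding them.

I'll elute in plain Tris, since EDTA inhibits the enzymes, and run a HyperPlus time course on spare extract. Then I'll carry 4 µg through to DNase-treated circles. If I get at least 200 ng, or 5%, one plate should do. Only a lower yield justifies growing more.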